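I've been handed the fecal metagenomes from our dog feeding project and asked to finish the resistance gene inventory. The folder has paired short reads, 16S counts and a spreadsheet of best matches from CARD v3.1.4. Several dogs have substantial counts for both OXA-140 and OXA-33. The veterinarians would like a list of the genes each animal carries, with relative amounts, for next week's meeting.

Before I credit any dog with two genes, I need to know what those references are. In this release, both are truncated duplicates of OXA-4, so a single gene could fill both rows. Writing OXA-1 as shorthand is tempting, but the sequences point to OXA-4.

My first job is therefore a family alignment with lengths alongside. I'll merge each entry into the complete allele that contains it, keeping multiple candidates if more than one does. Rerunning with ties retained will tell me what proportion of reads cannot choose between entries.

The name really rests on assembly, so I'll start that today for each dog. I want complete predicted genes, checked for reference coverage and close runners-up. Then I'll map nucleotide reads back and inspect depth and distinguishing sites. A gut could hold a real second allele that assembly hides, and I mustn't merge that away.

For amounts, each read counts once in (gene reads / full length) / (16S reads / 16S length). I'll list family, allele and old labels, writing "most likely OXA-4" wherever assembly falls short.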